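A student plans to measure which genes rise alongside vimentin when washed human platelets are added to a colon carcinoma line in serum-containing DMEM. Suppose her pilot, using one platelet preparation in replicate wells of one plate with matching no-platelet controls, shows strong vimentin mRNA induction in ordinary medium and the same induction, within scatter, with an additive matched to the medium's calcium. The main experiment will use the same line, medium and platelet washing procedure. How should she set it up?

She should use ordinary medium and go ahead with the main experiment.

**Question 1. When does ordinary medium give a misleadingly small response?**

It does so in confluent TE11A esophageal carcinoma cells in serum-containing DMEM. Washed human platelets induce vimentin mRNA there without help, but 2 mM of the calcium chelator EGTA strengthens the induction and leaves baseline expression unchanged. That dose is the default for TE11A cells, and it roughly equals the 1.8 mM calcium in DMEM. Adding extra is a mistake, because more than 3 mM almost abolishes the response. The gain is not established for other lines, so they call for a comparison before anyone labels them weakly responsive.

**Question 2. How is that comparison carried out?**

First, look up the medium's calcium concentration and match it with EGTA as a starting dose, since the two bind about one to one. Next, lay out replicate wells of confluent cells on one plate, with and without EGTA, and give each condition a no-platelet control. Feed the cells fresh medium, add the EGTA to its wells, and add the same platelets to both conditions straight away. The tetrasodium salt works, as do citrate-washed platelets at a final density of about 2 × 10⁷/mL. Leave everything in place for 18–20 hours, because five hours is too early for vimentin. Then rinse off the platelets, harvest RNA and calculate induction against each matching control. Keep EGTA if induction rises beyond replicate scatter while the baseline stays unchanged.

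**Question 3. What settles the choice for this student?**

Her pilot is that very comparison, with calcium-equimolar EGTA as the additive. It gives a clear response without chelation and no gain with it, and she is keeping the line, medium and platelet procedure the same. EGTA offers her no benefit, so she should collect her samples in ordinary DMEM.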